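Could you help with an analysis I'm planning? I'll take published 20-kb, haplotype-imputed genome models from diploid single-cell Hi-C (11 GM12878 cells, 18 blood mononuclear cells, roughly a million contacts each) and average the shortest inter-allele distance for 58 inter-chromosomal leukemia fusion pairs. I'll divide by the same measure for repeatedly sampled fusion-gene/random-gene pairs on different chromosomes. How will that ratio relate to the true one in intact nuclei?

My first question is whether ligation contacts can recover distances between chromosomes at all. Most contacts fall within chromosomes, but out of a million per cell I would expect very roughly a hundred thousand or more to join different ones. That strongly constrains which territories touch and how they pack. Loci that never touch are placed indirectly, and the absolute scale is arbitrary, but a common scale factor cancels in the ratio. To manufacture proximity, the modelling would have to pull fusion partners together more than it pulls the same fusion genes toward random genes. I see little reason for a large effect of that kind in non-leukemic cells without these rearrangements.

Next I wonder about haplotype imputation and taking a minimum. The shortest of four distances is always smaller than a typical one, but that applies to both numerator and denominator, and to the true ratio too. Swapping the two alleles' labels leaves the minimum unchanged. Actual misplacement adds noise, probably a few hundred nanometres at a rough guess, against separations of a few micrometres. That would tend to soften a difference slightly rather than create or reverse one.

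Finally, I consider what the comparison represents. Fusion partners may be more active and central than random genes, and recurrent genes make the 58 pairs partly dependent. Those features affect the explanation and the precision of the result, but they would also be present if I measured the same pairs in intact nuclei, so they do not make the modelled ratio wrong.

I therefore expect the ratio to approximate the true one for these cell types, on the same side of one for any appreciable effect and perhaps a little closer to one. With 29 cells, a difference of a few percent may be unresolved. A value below one would indicate real relative proximity, although attributing it to specific pairing would need controls matched for radial position.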